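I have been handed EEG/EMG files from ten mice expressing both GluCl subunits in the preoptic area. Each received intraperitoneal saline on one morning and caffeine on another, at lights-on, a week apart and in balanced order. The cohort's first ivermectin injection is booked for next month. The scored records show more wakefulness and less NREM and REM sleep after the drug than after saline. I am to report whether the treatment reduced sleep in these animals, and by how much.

The usual approach is to subtract each mouse's vehicle result from its drug result, and its flaw in GluCl work is that the difference includes whatever the drug does by itself. That matters when ivermectin is given and the change is credited to silenced neurons. At 10 mg/kg intraperitoneally, ivermectin can increase wakefulness and reduce NREM and REM sleep without any functional channel. For that experiment I would need β-only controls and a validated dose, probably near 5 mg/kg, since 2.5 mg/kg may do nothing. The evidence for that window is thin, so we should check it before next month's work.

These mice, however, have never received ivermectin. They received caffeine, and the drug's own effect is exactly what I have been asked to measure. Nobody is attributing anything to silencing. The ordinary paired comparison is right, and I will go ahead with it.

1. I will check the scoring with the treatment labels hidden, applying the same artifact rules to both sessions.
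2. I will align the records to injection time and use the analysis window specified in the protocol.
3. I will total the minutes of wakefulness, NREM and REM for each mouse in each session, keeping light and dark phases separate.
4. I will calculate caffeine minus saline for each mouse and state, then plot the differences to look for outliers or an influence of treatment order.
5. I will report each mean difference with a paired t test and a 95% confidence interval. With ten mice, that interval is the mean ± 2.26 × SD/√10, where SD is the standard deviation of the differences.

If the intervals support the apparent sleep loss, I will write that caffeine reduced sleep in this cohort by the estimated amount. That conclusion needs no additional group.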